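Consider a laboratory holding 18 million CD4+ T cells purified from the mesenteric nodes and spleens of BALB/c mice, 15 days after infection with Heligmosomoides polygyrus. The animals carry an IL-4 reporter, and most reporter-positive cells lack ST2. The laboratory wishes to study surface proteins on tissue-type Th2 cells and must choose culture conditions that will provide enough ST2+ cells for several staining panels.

The customary choice, Th2 polarization supplemented with IL-33, falls short because its anti-CD3/CD28 cuts both the percentage and the total of ST2+ cells. Lymphocytes primed in the animal develop tissue-resident-like features without further receptor stimulation.

Instead, grow the whole CD4+ preparation on uncoated plastic for five days with 100 U/mL human IL-2 and 25 ng/mL mouse IL-33. Around half of the reporter-positive cells should become ST2+. IL-4 and anti-IFN-γ are dispensable, and TSLP boosts recovery only when IL-25 accompanies it. Verify the choice by counting GATA3+ST2+FOXP3− cells against an antibody-coated control.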